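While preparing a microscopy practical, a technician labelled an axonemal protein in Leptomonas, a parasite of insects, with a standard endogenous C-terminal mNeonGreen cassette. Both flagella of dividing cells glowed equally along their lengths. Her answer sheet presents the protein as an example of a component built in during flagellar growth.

Matching brightness describes only the fusion. In the related Trypanosoma brucei, C-terminal tagging can remove a late protein's preference for the older flagellum while sparing its localisation, possibly through 3′ UTR replacement or disrupted interactions. The evidence is slim, so she should test this in Leptomonas.

She should make an N-terminal mNeonGreen line retaining the native 3′ UTR, then compare new-to-old ratios of background-subtracted brightness per micrometre. Ratios near one in both lines support her answer. If they differ, she should stain wild-type cells with an antibody before teaching either interpretation.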